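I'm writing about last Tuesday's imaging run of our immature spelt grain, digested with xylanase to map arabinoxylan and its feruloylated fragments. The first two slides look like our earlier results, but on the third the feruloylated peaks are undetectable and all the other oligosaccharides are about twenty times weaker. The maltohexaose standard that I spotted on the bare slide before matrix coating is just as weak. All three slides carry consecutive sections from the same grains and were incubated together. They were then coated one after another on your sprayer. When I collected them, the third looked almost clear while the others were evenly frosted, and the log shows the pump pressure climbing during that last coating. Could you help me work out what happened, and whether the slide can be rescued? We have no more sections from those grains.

The third slide most likely received too little matrix, and there is a good chance of rescuing it. Rising pressure and a clear coating point to a partly blocked nozzle or line. The weak maltohexaose argues against a tissue or digestion problem, and a twentyfold loss would easily hide the minor feruloylated peaks.

Keep the slide dry and dark, and don't wash it or repeat the digestion, since the fragments are soluble. The sprayer needs flushing with matrix solvent, and its filter and nozzle checking, until the pressure is normal. Then confirm the flow by collecting a timed volume, and check that fresh, filtered matrix frosts a blank slide evenly.

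Recoat with your usual settings, starting with half the normal passes and letting each dry to limit spreading. Compare the maltohexaose signal with a good slide, then add a couple of passes at a time until the signal and frosting are similar. Test a small, expendable patch of tissue before imaging.

If the standard recovers but the tissue stays weak, the first run may have depleted it, so offset the raster or use larger pixels. Treat the rescued slide as evidence of distribution, and use the other two, which cover the same grains, for intensity comparisons.

Separately, check the good slides for m/z 743 and 875. Young grain arabinoxylan can be heavily acetylated, and these acetylated fragments put their M+2 isotopes on the feruloylated peaks at 745 and 877. If present, subtract their predicted contribution, treat small remainders as uncertain, and add acetylxylan esterase to future digests.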